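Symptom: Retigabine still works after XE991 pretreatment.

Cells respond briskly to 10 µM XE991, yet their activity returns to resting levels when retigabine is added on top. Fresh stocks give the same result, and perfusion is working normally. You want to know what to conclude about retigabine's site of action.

Action: Verify the depth of block before invoking another target. This dose spares roughly half the current in Kv7.5-containing channels, enough for retigabine to exceed baseline, while Kv7.4 shows little rescue. Identify your subunits by quantitative PCR. Then voltage clamp in vehicle (Iv), blocker (Ix), and both drugs (Ir). If (Ir − Ix)/(Iv − Ix) nears or passes one, Kv7 itself can explain the reversal. Look elsewhere if the effect survives confirmed, near-complete block. Results vary across labs, so rely on recordings from your own cells.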